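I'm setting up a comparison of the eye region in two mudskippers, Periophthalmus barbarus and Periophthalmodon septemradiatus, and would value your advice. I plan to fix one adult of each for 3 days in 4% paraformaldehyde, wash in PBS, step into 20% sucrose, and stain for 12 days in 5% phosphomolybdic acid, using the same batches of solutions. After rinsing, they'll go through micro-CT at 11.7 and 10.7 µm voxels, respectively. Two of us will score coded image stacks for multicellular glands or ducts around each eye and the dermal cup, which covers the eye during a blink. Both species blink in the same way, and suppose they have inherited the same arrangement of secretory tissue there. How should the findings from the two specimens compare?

If the tissue arrangement is the same, the scans should differ only if the method reveals it better in one fish, so I want to put rough numbers on that.

My first worry is that small glands or ducts could go unseen. Reliable recognition takes around three to five voxels across, which means roughly 35–60 µm in one scan and 32–55 µm in the other. A compact gland of 100 µm or more would span at least eight voxels in both, and phosphomolybdic acid gives good contrast between epithelium, connective tissue and unstained spaces. Single mucous cells and very fine ducts could be missed in either. For the 9% voxel difference to split the results, the only scorable structures would have to sit right at the detection limit, which is possible but unlikely.

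Next I wonder whether the stain arrives in time, or runs out in the bigger fish, probably P. barbarus. Phosphomolybdic acid is bulky and binds as it advances, so it may cover only a few millimetres in 12 days and leave the core of a trunk unstained. But these eyes sit on top of the head, with the cup exposed and the surrounding tissue within roughly a millimetre to a few millimetres of the surface. A 5% bath holds 5 g per 100 mL, ample for those layers if the volume is generous. Incomplete penetration would also show itself as a staining front, so I would just confirm that the muscles beneath each eye have contrast. Acid shrinkage may alter dimensions somewhat, but it should not erase a gland.

I therefore expect the two specimens to give matching findings: multicellular glands or ducts in corresponding positions in both, or none detectable in either. Shared blinking does not itself require such glands, since epidermal mucous cells and environmental water could wet the eye. If both score negative, I would report no multicellular glands or ducts at this resolution, leaving finer structures to histology.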